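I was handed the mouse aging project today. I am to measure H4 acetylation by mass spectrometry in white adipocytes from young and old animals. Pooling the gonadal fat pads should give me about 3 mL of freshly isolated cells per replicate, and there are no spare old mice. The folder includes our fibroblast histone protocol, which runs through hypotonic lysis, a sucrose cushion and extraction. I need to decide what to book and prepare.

What would that cushion buy me? These cells are nearly all lipid, with hardly any cytoplasm to wash away, and acid will precipitate most unwanted protein anyway. Meanwhile, chasing nuclei could leave me with just a third to a half of the histone. I will drop that stage and start with acid.

I need 0.33 M sulfuric acid ready as soon as the cells are drained. I will try 3 mL, Dounce five times, and take the oil off after 10 minutes at 250 × g. I must keep both the pellet and the watery phase, as histones could be in either. They get remixed and rotated for 2 hours at 4°C. I should book the ultracentrifuge for a cold hour at 100,000 × g, after which the supernatant gets trichloroacetic acid to 25%.

I am borrowing a lightly validated human method, so I will rehearse on young mice. I can split those cells across acid volumes and blot H3 and H2B beside unextracted cells, matching lanes by cell equivalents to see what I recover.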